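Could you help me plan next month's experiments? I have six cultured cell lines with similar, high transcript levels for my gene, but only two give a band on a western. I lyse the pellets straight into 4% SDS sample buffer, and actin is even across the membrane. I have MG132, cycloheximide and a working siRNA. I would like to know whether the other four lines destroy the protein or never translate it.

First find out whether those four lines contain protein that your lysis misses. Even 4% SDS can recover a target incompletely, turning a weak band into a blank lane. Actin only tells you that loading was comparable, and drug responses will be invisible if they stay below detection.

1. Make two buffers containing 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. **Include 300 mM NaCl in one**, replacing 0.6 mL of water with 5 M NaCl per 10 mL. Do not substitute KCl, which precipitates SDS.
2. Harvest all six lines during exponential growth, wash twice in cold PBS and divide each into two equal pellets. Your positive lines matter because they may be underreported too.
3. Lyse one pellet in each buffer at about 50 µL per million cells, with identical sonication and heating.
4. Load equal cell equivalents on one blot. Salt can distort lanes, so measure whole bands at unsaturated exposures and normalize to actin.
5. If salt reproducibly uncovers or strengthens the band, adopt it throughout and verify the band with your siRNA. Titrate the salt and re-extract any insoluble material to look for remaining losses. If nothing changes, keep your buffer and report the protein as undetectable in those lines under the conditions tested.

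Support for salt is qualitative and limited to one protein, so your own comparison must decide whether it helps.

A new, specific band means that the line makes some protein. If that amount is still low for its mRNA, run MG132 treatments and cycloheximide chases using the improved buffer. Include a short-lived control such as MYC, and finish before cells start dying. Scarce, stable protein that fails to accumulate with MG132 would support reduced translation, although you would not have measured synthesis directly.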